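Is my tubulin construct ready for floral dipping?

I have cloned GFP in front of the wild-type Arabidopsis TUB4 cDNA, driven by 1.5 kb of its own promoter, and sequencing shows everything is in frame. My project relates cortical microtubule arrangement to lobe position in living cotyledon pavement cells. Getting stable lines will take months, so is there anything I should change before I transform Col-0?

Most people would start with that wild-type fusion, and for your cells it is the right choice. It runs into trouble in roots, where it stays cytosolic and replacing Thr166 with alanine greatly improves incorporation. Cotyledon pavement cells are shoot tissue, where unmodified GFP-TUB4 labels microtubules, so go ahead and dip. Examine about ten independent lines in the pavement cells themselves and keep those with clear filaments and little haze. Confirm the pattern with an independent microtubule label, and check growth and twisting against untransformed Col-0.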